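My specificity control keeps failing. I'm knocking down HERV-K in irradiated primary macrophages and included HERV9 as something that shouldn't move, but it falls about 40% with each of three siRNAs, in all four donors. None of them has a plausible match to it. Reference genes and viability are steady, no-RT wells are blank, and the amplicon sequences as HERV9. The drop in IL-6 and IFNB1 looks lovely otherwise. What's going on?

Most likely HERV9 is responding to the inflammation you've reduced. ERV double-stranded RNA activates NF-κB and interferon signalling, which drive many LTRs, so lowering HERV-K could lower HERV9 without any sequence match. Three independent siRNAs make an off-target explanation unlikely, though the feedback itself needs testing.

1. Compare HERV9 in irradiated and unirradiated cells, with and without knockdown. A downstream response should be induced by irradiation, but knockdown may lower resting levels too.
2. Add back IFN-β or TNF after knockdown, and separately treat irradiated controls with 1 µM ruxolitinib or an IKK inhibitor. Rescue and a matching drop would support this explanation.
3. If neither works, compare mock transfection and a second non-targeting siRNA, since an immunostimulatory control could inflate all three readouts.

For specificity, measure about five other expressed families, such as HERV4 and HERVK3, including one that irradiation doesn't induce. Report HERV9 as a result, and describe the IL-6 and IFNB1 drop as accompanying reduced expression of multiple ERV families after targeting HERV-K, since the others may supply some of the active RNA.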